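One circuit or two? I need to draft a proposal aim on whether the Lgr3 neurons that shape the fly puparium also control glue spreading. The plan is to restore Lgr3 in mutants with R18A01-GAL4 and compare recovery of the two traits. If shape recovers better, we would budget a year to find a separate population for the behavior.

That rule would commit us to a search on the strength of an artifact. R18A01 is a piece of Lgr3's regulatory DNA, and the driver alone stops some otherwise normal animals from spreading glue without changing their shape. Unequal rescue is therefore expected even if one population does both jobs.

I'll first compare effector-free driver carriers with noncarrier siblings, all with intact Lgr3, keeping separate scores for each trait. That will show the interference in our stocks but won't cure it.

The decisive cross must omit R18A01 altogether. I'll use R48H10-GAL4, checked alone in the same way. It is unrelated, covers six of the same thoracic Lgr3-positive neurons, and restores both traits completely when it supplies Lgr3 to mutants. Knockdown through it disrupts both. Since it reaches additional cells, crediting those six with both jobs depends partly on overlapping expression.

I'll write the aim around R48H10-GAL4, with one shared population as the working model, and leave the year of searching out of the budget.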